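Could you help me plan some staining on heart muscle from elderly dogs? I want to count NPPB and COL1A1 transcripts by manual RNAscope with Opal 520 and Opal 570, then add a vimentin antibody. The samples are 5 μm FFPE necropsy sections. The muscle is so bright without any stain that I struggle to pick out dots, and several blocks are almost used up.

I suggest an alkaline peroxide photobleach, placed **after AMP3 and before your first HRP reagent**. That placement matters most. It may seem safer to get bleaching over with before the probes go on, but doing so impairs staining, probably because alkali breaks down the target RNA. Weakly expressing cells could then be scored as negative. Waiting until the end puts your Opal signal at risk. Just after amplification, the trees are sturdy enough to yield countable dots, and there is no detection enzyme or dye to damage.

Run the slides this way.

1. Do your standard pretreatment with target retrieval and protease. Keep the kit's peroxide block, which is a separate step.
2. Hybridize your probes and apply AMP1, AMP2 and AMP3, washing as normal.
3. Dip the slides in PBS.
4. Make up fresh PBS containing 4.5% hydrogen peroxide and 24 mM sodium hydroxide. Submerge the slides flat in a transparent dish and give them 30 minutes on a white lightbox.
5. Wash generously in sterile deionized water, followed by wash buffer, because carryover could inhibit HRP.
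6. Take the first channel through HRP reagent, Opal and HRP blocker, then do the second.
7. Stain for vimentin, counterstain and coverslip.

Please hold back your scarce blocks at first. This order has only qualitative support from automated staining of human kidney tumor, and it may cost some signal. The manual kit amplifies in the same way, but dog heart needs its own check. Cut adjacent sections from a plentiful block and run canine PPIB and dapB, each with and without bleaching. At fixed imaging settings, look for dimmer muscle, steady PPIB dots per cell and virtually no dapB signal. If you lose dots, reduce the bleaching time and keep its position. Should the unbleached dots turn out to be easy to count, leave the bleach out.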